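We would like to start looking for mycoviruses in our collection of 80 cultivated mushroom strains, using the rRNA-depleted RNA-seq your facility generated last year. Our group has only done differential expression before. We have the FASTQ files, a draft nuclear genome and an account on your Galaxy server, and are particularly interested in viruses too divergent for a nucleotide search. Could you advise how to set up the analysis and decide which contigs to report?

I would assemble the reads that don't map to your mushroom genome, then search the translated contigs for viral RNA-dependent RNA polymerase (RdRp). Protein profiles detect much more divergent viruses than nucleotide searches. Build the Galaxy workflow on four or five strains, then run all 80 as a collection.

Trim with fastp, map with HISAT2 and keep the unmapped pairs. Check the draft genome for viral sequences first, since these could remove reads you want. Assemble each strain separately with rnaSPAdes, retain contigs over 500 nt and extract ORFs of at least 100 amino acids with getorf. Use both the standard code and table 4, because mitoviruses often read UGA as tryptophan.

Run hmmsearch against RdRp-scan or NeoRdRp profiles at an E-value of 1e-5, uploading the profiles if necessary. If you add Pfam's PF05919 or PF00680, check that even strong hits match RdRps better than reverse transcriptases, as both profiles' source alignments have included reverse transcriptase relatives. Search the contigs with DIAMOND blastx in very-sensitive mode against viral proteins too, which helps recover other segments. Then check all candidates against the full nr database to eliminate host genes and retrotransposons. A good profile hit with no nr match is worth keeping, as is one matching only uncharacterized proteins, some of which are unlabelled RdRps.

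Cluster candidates at about 90 to 95% nucleotide identity and map each library's trimmed reads back. As working criteria, report contigs over 1 kb with an intact polymerase region, catalytic motifs A, B and C, and continuous coverage averaging at least 10-fold. List shorter or weaker ones as tentative, and use structure prediction with Foldseek for doubtful polymerases. Be suspicious of detections below roughly 0.1% of the same virus's count in another library from that run, as these may be index hopping.

For each virus, give its length, completeness, coverage, closest relative, amino acid identity and placement in an RdRp tree. Unannotated contigs occurring in exactly the same strains may be its missing segments. Confirm your main findings by RT-PCR on fresh cultures, with no-RT and genomic DNA controls to exclude integrated copies.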